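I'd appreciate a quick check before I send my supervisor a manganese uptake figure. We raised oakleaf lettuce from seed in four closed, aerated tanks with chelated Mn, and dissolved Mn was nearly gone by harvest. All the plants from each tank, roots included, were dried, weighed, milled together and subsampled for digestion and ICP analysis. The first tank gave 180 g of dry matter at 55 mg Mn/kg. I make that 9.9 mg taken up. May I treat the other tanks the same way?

Yes, you may. Manganese uptake becomes doubtful when it is inferred from what disappeared from the water, since a share ranging from zero to more than half may never turn up in the crop. Your number comes from the weighed and analyzed plants themselves, so that concern does not apply. Milling everything together also represents old leaves, young leaves and roots in proportion to their mass.

Carry on with your calculation. Convert each tank's dry matter to kilograms and multiply by its own measured concentration. For the first, 0.180 kg × 55 mg/kg is indeed 9.9 mg. The Mn brought in by lettuce seed is negligible at this scale. Divide by the number of plants if your supervisor wants a per-plant value.

Then give the mean and standard deviation of the four results, treating the tank as the replicate, and describe them as whole-plant Mn uptake at harvest. The nearly exhausted solution does not enter this calculation and gives you no reason to adjust it.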